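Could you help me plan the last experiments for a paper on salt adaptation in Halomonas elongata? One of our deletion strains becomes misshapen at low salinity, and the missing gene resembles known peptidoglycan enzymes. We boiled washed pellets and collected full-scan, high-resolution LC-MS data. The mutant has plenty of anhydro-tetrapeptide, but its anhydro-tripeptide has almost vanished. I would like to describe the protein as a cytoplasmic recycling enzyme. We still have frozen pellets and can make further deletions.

Start by extracting the UDP-MurNAc-tetrapeptide and UDP-MurNAc-pentapeptide signals from your existing scans. When the recycling L,D-carboxypeptidase is missing, Mpl uses untrimmed peptide, so the first should rise sharply and the second should fall.

You need this because your anhydromuropeptides mirror the wall they were cut from. Losing a periplasmic L,D-transpeptidase can shift them the same way. In fact, your vanishing tripeptide makes me suspect the wall, which can keep supplying tripeptide to a true carboxypeptidase mutant.

Next, prepare sacculi from the frozen pellets and digest them with muramidase. If the mutant has lost 3-3 cross-links, tripeptide stems and glycine-exchanged stems, favor a transpeptidase.

Meanwhile, knock out the importer gene ampG in both parent and mutant, and sample cells and spent medium. Matching anhydro-tetrapeptide levels would support your cytoplasmic assignment, whereas a continuing gap would suggest that the protein acts before uptake.

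The evidence behind these predictions is narrow, and Halomonas may have overlapping enzymes. Confirm your answer with a purified-protein assay and an intact, functional fluorescent fusion.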